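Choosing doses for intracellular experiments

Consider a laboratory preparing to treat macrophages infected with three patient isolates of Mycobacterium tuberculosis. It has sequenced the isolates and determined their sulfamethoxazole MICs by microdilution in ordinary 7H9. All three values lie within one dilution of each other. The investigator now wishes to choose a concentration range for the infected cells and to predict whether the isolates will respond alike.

Matching broth MICs can conceal very different intracellular responses. Unlike 7H9, macrophages apparently furnish vitamin B12, which represses the backup methionine synthase MetE. In MetH-defective strains, including CDC1551, this strands folate in its methylated form and greatly heightens sulfonamide susceptibility.

Check metH for truncations, then assay each isolate and an intact reference unsupplemented, with cyanocobalamin (titrated from 1 µM), and with cyanocobalamin plus 1 mM methionine. Each condition needs a growing drug-free control. A large ratio of unsupplemented to B12 MIC indicates sensitization, and persistence with methionine argues against mere starvation. Choose macrophage doses spanning both MICs.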